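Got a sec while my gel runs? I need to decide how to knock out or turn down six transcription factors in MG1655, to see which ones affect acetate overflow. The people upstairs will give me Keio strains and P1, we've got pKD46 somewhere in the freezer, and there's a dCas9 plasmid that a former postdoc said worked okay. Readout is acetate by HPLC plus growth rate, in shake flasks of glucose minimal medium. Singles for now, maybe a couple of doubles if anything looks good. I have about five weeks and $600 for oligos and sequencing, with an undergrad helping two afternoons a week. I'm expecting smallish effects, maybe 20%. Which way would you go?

I'd move the Keio alleles into your MG1655 with P1. All six can go in parallel, and clean deletions suit a 20% effect, which could get lost in the variable knockdown and growth burden of dCas9. Keep pKD46 for any allele that's missing or wrong, or for tightly linked doubles. CRISPRi is mainly worth it if a deletion is very sick.

Order flanking primers today and check the donors by PCR. While designing them, map the Keio construction primers onto the current annotation, since a deletion can clip a neighbouring gene or its promoter and give you an effective double mutant. If one does, use pKD46 to make a narrower deletion inside the coding sequence.

Grow lysates in LB with 5 mM CaCl2 and 0.2% glucose. Mix 100 µL of recipient in calcium and magnesium with 1, 10 or 100 µL of lysate for 30 minutes at 37°C, then recover for an hour in LB with 100 mM citrate. Plate on 30 µg/mL kanamycin with 5 mM citrate, including cells-only and phage-only controls. Your undergrad can restreak twice on citrate and run the PCRs. Keep two independent transductants per gene, and watch for the donor's ara, lac and rha deletions coming along if your gene is nearby, as cra is to ara.

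That should take two weeks, leaving two for screening and one for repeats. Leave the cassette in unless it sits upstream in an operon. For hits and doubles, remove it with pCP20 at 30°C and cure at 42°C. Ask for that plasmid now and start flipping during the screen, or the doubles won't fit.

Use M9 with 0.2 to 0.4% glucose and no antibiotic, in baffled flasks filled to a tenth, since uneven aeration can shift acetate as much as your mutations. Preculture in the same medium and aim for six replicates across several days, with wild type in every run. Filter four or five exponential-phase samples and take the slope of acetate against biomass, because endpoints are confounded by reuptake. Then plot that yield against growth rate, since slower growth alone reduces overflow.

Primers and junction sequencing should come to roughly $300. Book the HPLC now, as it's your likeliest bottleneck.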